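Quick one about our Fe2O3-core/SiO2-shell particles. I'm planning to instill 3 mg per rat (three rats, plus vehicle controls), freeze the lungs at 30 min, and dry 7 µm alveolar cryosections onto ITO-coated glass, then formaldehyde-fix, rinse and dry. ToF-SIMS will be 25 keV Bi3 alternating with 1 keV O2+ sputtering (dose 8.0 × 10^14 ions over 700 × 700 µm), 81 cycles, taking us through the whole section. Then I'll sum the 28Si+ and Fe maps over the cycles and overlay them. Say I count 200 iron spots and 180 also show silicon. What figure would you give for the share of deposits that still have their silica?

The arithmetic gives 180 of 200, or 90%, but that measures shell retention only if the silicon comes from the particles. Beneath the section lies silicate glass, covered by ITO that is typically only tens of nanometres to about 150 nm thick.

Alveolar sections are mostly holes. In the airspaces, the coating is exposed almost from the first cycle and erodes throughout the time needed to clear the tissue. The stated dose corresponds to about 1.6 × 10^17 ions per square centimetre. At roughly one or two atoms removed per ion, that strips about 20 to 50 nm of ITO, enough to breach a thin coating. If the dose is per cycle, any ordinary coating will be gone. Independently, clearing dried tissue hundreds of nanometres thick makes breakthrough in the bare areas likely, even though tissue erodes faster.

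The resulting signal would be large. Glass is roughly a quarter silicon by atoms, comparable to the shells, and oxygen sputtering promotes its ionization. Summing all 81 cycles merges this extensive source with the small shell signals. Deposits beside thin septa or in airspaces could then score as silicon-positive with no shell at all, while real shells lose their contrast.

No defensible percentage follows from the summed maps, which will probably show substrate silicon across the airspaces and inflate the overlap. The cycle-resolved data may rescue the measurement. Breakthrough should appear as falling indium with rising silicon, sodium and calcium, and only earlier cycles should be summed in each region. A deposit should count when silicon rises and falls with its iron and exceeds the local background, using vehicle sections as a check. If too few cycles survive, a silicon-free conductive support is needed. Even then, colocalization shows associated silica, while intact shells require electron microscopy.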